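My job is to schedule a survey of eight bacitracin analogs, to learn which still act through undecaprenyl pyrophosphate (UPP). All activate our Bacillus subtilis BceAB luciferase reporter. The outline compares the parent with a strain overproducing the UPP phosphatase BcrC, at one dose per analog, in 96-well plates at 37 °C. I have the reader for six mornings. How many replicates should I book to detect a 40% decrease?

Before calculating power, I need to know that the difference I am powering for means what we want. We would be labeling compounds by signal lost in an engineered cell. If the engineering reduces responses indiscriminately, every compound inherits the loss, and replication just makes the wrong label more convincing.

BcrC overproduction can take away half the output regardless of which target the drug binds, with no warning from growth or viability. Its cause has not been identified, and experience varies among labs, so it needs checking in our hands. A loss that large would clear my 40% threshold, and I could call all eight analogs UPP-dependent even if some were not.

The wells should therefore go to doses and controls first. Target dependence should appear as a changed half-maximal dose (EC50), and a bcrC deletion, which should accumulate UPP, may show this best. On the first three mornings I will titrate bacitracin and the lipid II binder mersacidin in parent, overproducer, deletion and complemented strains, using zero plus eleven subinhibitory doses. That will check for general dimming and give me the scatter in log EC50, from which to set replicate numbers. The analogs then get full curves in parent and deletion, normalized and compared by an F test of shared against separate EC50s. I will score an analog only when it shifts and mersacidin does not.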